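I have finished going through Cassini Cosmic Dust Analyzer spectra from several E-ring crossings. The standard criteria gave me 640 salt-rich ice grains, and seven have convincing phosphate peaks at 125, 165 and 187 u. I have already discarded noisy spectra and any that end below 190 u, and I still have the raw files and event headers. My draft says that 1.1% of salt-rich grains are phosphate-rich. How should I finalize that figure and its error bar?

Split the 640 spectra by trigger mode first, because probably only the impact-triggered ones belong in your denominator. Use the headers, or look for the early lines, including Na⁺ at 23 u.

A recording set off by arriving sodium ions omits the sodium line. Chloride and carbonate clusters still identify a grain as salt-rich, whereas phosphate grains apparently drop out of the class. Your quality cuts cannot restore that low-mass information.

Call the impact-triggered share f. All seven landing in that group has a chance probability of f^7; take the binomial tail if there are exceptions. If chance is a poor explanation, divide the impact-triggered phosphate count by the impact-triggered salt-rich count and attach an exact binomial interval. With roughly a third triggered on impact, expect nearly triple your draft value, but measure your own factor. Retain 1.1% as a low estimate.

The explanation rests on few events and assumes that all subtypes trigger on impact equally readily. Check the proposed loss by removing everything through Na⁺ from complete spectra and reclassifying them.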